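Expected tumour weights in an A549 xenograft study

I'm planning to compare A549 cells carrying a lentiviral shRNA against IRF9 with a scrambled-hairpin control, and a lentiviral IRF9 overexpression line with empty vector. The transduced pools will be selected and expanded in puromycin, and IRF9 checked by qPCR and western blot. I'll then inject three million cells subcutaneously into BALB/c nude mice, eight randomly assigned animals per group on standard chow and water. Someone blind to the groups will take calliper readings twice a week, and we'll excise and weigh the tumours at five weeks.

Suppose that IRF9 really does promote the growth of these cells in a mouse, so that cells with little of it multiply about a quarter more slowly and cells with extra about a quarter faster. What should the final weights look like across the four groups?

The cells will spend five weeks without puromycin, which raises the question of whether the IRF9 differences will last. Lentiviral constructs are integrated and inherited at every division, and selected A549 pools generally keep expressing them over this period. Some silencing, or outgrowth of cells with weaker knockdown, could narrow the gap a little, but erasing it would take widespread early loss, which is unlikely.

Expect the knockdown tumours to be lightest, the scrambled and empty-vector tumours to be similar and intermediate, and the overexpressing tumours to be heaviest.

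The weights should differ by more than a quarter, because growth compounds. If controls make roughly three to four net doublings after establishing, a 25% change in rate adds or removes nearly one doubling. As a rough illustration, controls of 0.4 g would correspond to 0.2–0.25 g with knockdown and 0.7–0.8 g with overexpression, somewhat less if growth slows in the larger tumours. Individual weights will overlap, but eight mice per group should usually reveal differences of that size from the matched controls.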